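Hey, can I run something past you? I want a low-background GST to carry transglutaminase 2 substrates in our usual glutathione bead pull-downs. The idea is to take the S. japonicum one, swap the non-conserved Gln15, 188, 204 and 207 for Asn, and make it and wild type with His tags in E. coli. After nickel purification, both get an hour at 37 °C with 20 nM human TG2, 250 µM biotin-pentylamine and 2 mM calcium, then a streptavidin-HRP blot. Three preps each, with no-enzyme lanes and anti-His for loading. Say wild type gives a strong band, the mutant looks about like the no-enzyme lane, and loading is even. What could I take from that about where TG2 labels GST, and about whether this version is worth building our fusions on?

The natural reading is that TG2 labels GST mainly at one or more of those four glutamines. Biotin-pentylamine reports on reactive glutamines, and TG2 doesn't use asparagine. With even loading across three preps, a drop to the no-enzyme level means you've removed essentially all the detectable labelling. It won't tell you which of the four matter, but you only need single add-backs if you want that map.

What could spoil it as a carrier is if the swaps upset folding or glutathione binding, since nickel purification and anti-His don't report on either. For that to happen, you'd need to have lost an important ligand contact or destabilized the fold, and neither looks likely. The glutamine that directly binds glutathione is the conserved Gln67, which you're keeping. Positions 188, 204 and 207 are in the C-terminal domain, outside the glutathione site. Gln15 is closer, but like the others it's a variable position getting a mild substitution, just one methylene shorter. Beads also carry millimolar glutathione and capture a dimer, so a modest affinity change would hardly affect recovery. Nor is misfolding a good explanation for the blank lane, because TG2 favours flexible, exposed segments, and unfolding would tend to uncover the remaining glutamine. I'd expect normal binding, and you'll see it in the input and bound fractions of your first pull-down anyway.

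So the straightforward reading holds, and I'd build the fusions on this version. Keep glutamines out of the linker, and run the unfused mutant as your background lane. Its lysines are still there, so the benefit applies to glutamine-donor assays like this one, where signal above that background can be assigned to the attached substrate.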